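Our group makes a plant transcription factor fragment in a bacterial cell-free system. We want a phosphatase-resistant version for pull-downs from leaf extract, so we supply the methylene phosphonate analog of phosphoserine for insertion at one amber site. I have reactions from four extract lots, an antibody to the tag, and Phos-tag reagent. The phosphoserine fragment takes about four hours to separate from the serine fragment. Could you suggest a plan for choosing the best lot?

Each reaction yields a mixture of chains, some carrying the analog and others carrying residues such as serine or glutamine. Phos-tag sorts them by retarding certain forms. You might expect the phosphonate to fall between serine and phosphoserine because of its pKa, but it can travel much more slowly than either. Four hours could spread its band enough to make a good lot look poor.

Prepare all three forms of your fragment in E. coli as references. Try 100–120 minutes at 25 mA on an 8% gel, and settle on the earliest stop that leaves the analog sharp and well clear. Serine and phosphoserine can stay together. If the high band smears, cut the time before changing anything else. This order is not established across proteins, so trust your references.

Run each lot with and without analog, and transfer the entire resolving gel. Identify the high band that requires analog and aligns with its reference. Rank the lots by upper / (upper + lower) intensity, then verify the winner's residue by tandem mass spectrometry.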